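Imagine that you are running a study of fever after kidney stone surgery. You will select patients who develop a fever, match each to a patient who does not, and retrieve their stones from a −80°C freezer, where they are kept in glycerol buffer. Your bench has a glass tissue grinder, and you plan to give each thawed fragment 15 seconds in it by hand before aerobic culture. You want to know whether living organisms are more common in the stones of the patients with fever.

Most of us would grind, plate, and score an empty plate as a negative stone, but that score is unreliable. Of every four thawed stones that grow after bead beating, roughly one grows nothing after so short a grind. You lose Gram-positives, Gram-negatives and yeast, and sometimes a stone that yields tens of thousands of colony-forming units per mL when beaten. Treating both patient groups alike does not restore those positives. You still have colonized stones in your negative column.

So change the preparation. Drop the fragment into a tube of metal beads, add 1 mL of sterile 30% glycerol in phosphate-buffered saline, and beat it on a bead mill for 15 seconds, just once. You will seldom lose a positive stone that the grinder would have caught.

From there, one option is ten minutes on ice, a quick spin, and 10 µL each onto blood and MacConkey agar. Incubate for two to three days at 37°C in 5% carbon dioxide, with a processed buffer blank alongside.

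For this study, beat every stone in both groups before you compare them.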